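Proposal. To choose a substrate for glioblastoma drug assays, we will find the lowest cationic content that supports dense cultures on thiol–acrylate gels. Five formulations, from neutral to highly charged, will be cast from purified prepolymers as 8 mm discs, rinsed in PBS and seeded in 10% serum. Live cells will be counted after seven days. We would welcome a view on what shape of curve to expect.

Review. The series varies one ingredient while every sample gets the same minimal cleanup. That seems fair, but a shared handicap needn't cost all samples equally. If the ingredient helps cells overcome it, the curve measures how much is needed for rescue.

Here I expect sparse cultures at zero and low charge, and dense ones at high charge. Rinsed gels of this kind suppress colonization, probably through unbound polymer or solvent that prepolymer purification doesn't prevent, and strong charge conceals the effect. You would set your minimum too high and discard usable formulations. The evidence covers only one cell line, but with cleaned gels the curve may be almost flat.

Please add a dialyzed arm at every charge level: several days in excess water, changed daily, followed by an hour in 70% ethanol. Include undialyzed discs given ethanol too, since it may itself extract residues. Wash, equilibrate and seed all arms together. Choose your substrate from the dialyzed curve, and check spreading as well as density, because cells on weakly charged gels can stay rounded after their numbers recover.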